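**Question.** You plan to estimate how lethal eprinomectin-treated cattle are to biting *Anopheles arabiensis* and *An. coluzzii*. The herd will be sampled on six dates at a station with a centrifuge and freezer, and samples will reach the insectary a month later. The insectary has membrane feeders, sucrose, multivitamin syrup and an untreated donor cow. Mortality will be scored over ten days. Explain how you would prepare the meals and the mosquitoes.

**Model answer.** The delay forces us to test something other than what the insects naturally consume. Whenever a bioassay alters the delivery medium or the subjects' upkeep, it risks altering their sensitivity as well. Good feeding and healthy controls cannot exclude this, since neither measures the response to treatment.

The easy choices here would be thawed plasma and continuous vitamins. With the related drug ivermectin, plasma kills fewer *An. dirus* but more *An. minimus* than whole blood of equal concentration. As the reversal is unexplained, we have grounds to suspect a bias here, but none to assign it a direction in either species. Prolonged vitamins also inflate the ivermectin LC50 of *An. dirus*. We might therefore dismiss a useful treatment or endorse a weak one.

I would make the meal as close to whole blood as possible and import no correction factor. Frozen whole blood may be refused, so I would separate and freeze plasma at collection. Just before feeding, I would add fresh, compatible donor red cells to a hematocrit of about 0.35, taking meal concentration as plasma concentration × 0.65. Each species would be tested on reconstituted and fresh blood spiked to the same partly lethal concentrations, which should give similar mortality if the substitute is sound.

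Adults would receive 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, with water alone for 16–20 hours before feeding. With ivermectin, this appears to improve control survival while avoiding most of the LC50 inflation. For this drug and these species, I would check both outcomes against sucrose-only females from the same cohort.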